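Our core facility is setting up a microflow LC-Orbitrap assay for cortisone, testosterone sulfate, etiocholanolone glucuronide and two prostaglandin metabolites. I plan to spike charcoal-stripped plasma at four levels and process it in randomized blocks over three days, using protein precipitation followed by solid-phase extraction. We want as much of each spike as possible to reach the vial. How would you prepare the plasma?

Digest it briefly before you precipitate. In spiked, stripped plasma prepared this way, proteinase K digestion raises recovery, while the customary phosphoric acid pretreatment lowers it. Both effects arise before the sample reaches your instrument.

To 250 µL plasma containing internal standards, add 5 µL each of proteinase K (20 mg/mL) and 0.25 M calcium chloride. Shake for 15 minutes at 37 °C, precipitate with zinc sulfate and cold methanol, and centrifuge. In every block, omit the acid and load the supernatant onto HLB sorbent after diluting it with water to about 25% methanol.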